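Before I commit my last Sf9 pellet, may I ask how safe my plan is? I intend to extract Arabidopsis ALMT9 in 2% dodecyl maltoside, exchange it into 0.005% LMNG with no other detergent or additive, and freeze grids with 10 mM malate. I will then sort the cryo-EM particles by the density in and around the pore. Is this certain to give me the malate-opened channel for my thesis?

You can expect unplugged classes, but this experiment alone won't justify calling them malate-opened.

Your recipe is right because it leaves out cholesteryl hemisuccinate (CHS). When that additive is present, its succinate end takes up malate sites at the entry and exit of the ALMT9 pore, and adding 10 mM malate leaves you with the same lipid-plugged classes. When it is absent, two unplugged classes can be resolved in malate. One is narrow, and the other is wide and holds three malates.

They will be a minority, as more than two particles in three keep their plug and lack malate at the entry. How much of the improvement is owed to higher resolution and more extensive sorting remains unsettled, so take the processing seriously. It is also unproven that malate brings these classes about, and neither is a demonstrated conducting state. Simulated anions get through only under voltage, with additional shifts of arginines.

I would proceed as follows.

1. Verify that your extraction, wash and column buffers are all free of CHS, especially if you borrow stocks.
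2. Carry out the extraction in 2% dodecyl maltoside and the exchange into 0.005% LMNG as planned.
3. Split the batch before the final buffer, and give only one half 10 mM malate. The other half is the control your plan lacks, and it must come from this pellet.
4. Record large datasets of similar size and quality.
5. Use symmetry expansion on each, followed by the same number of rounds of classification without alignment.
6. Follow the density in the pore and its lateral fenestrations. Don't merge classes just because their backbones superimpose.
7. Compare the classes and their populations across the two samples before writing anything about what malate does.

Use the pellet, add the malate-free half, and frame the chapter around plugged and unplugged states.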